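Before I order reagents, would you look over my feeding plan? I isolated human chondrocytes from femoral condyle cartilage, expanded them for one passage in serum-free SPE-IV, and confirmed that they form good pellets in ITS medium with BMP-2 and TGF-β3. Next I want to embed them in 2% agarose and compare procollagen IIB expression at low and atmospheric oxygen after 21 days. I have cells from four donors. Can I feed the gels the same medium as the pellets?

Survival in agarose under serum-free conditions depends on which cell type is embedded. Bone marrow MSCs expanded without serum can die in the gel on a recipe that serves their pellets well, which is why they are given 5% expansion medium during induction. Your cells are chondrocytes taken from cartilage, and those survive in agarose without that addition. Go ahead with your pellet medium as it stands.

Cast each donor's disks from one cell suspension and allocate them randomly between the two oxygen levels. Keep disk size, medium volume and feeding times identical. Equilibrate the medium for the low-oxygen group beforehand, and keep its handling in room air brief.

Include your routine viability stain on an intact disk from each group. On day 21, release the cells with agarase, label dead cells with a fixable dye, then fix, permeabilize and stain for procollagen IIB. Compare the positive fraction of live cells between oxygen levels within each donor, giving four paired comparisons.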